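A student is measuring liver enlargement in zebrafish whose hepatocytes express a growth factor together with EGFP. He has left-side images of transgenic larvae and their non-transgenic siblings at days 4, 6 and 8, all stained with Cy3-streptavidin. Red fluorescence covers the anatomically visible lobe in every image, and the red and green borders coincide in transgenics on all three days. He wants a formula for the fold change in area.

Let A be the true projected lobe area and f the fraction that stains. Apart from tracing error, the measured area is M = fA. For transgenics T and siblings S, it follows that

M_T / M_S = (f_T / f_S) × (A_T / A_S).

A shared stain thus gives the true ratio only when the stained fractions match. Since streptavidin reports endogenous biotin, they need not. Hepatocyte UHRF1 overexpression drives f_T toward zero between days 5 and 7 while siblings keep staining. In that case, one substitutes EGFP area for M_T, having first shown that the two labels agree while both are present.

In this student's images, red covers the entire lobe in both genotypes through day 8. Hence f_T = f_S = 1, the first factor drops out, and no substitution is needed.

He should trace Cy3 in all larvae, leaving out gut and yolk. For each day, exp(mean ln M_T − mean ln M_S) estimates the fold change in projected left-lobe area. Exponentiating the confidence limits of that difference gives its interval.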